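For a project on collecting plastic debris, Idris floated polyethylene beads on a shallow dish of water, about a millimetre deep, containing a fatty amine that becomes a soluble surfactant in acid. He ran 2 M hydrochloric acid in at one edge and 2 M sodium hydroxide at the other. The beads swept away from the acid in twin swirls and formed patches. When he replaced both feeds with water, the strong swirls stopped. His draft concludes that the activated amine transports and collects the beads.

The water run cannot support that conclusion. It removed surfactant switching, density differences, salt gradients and neutralisation heat all at once. Nor does direction settle the matter, since concentrated feeds can set up twin swirls at this depth with no surfactant present. The alkali is around 0.05 g/mL denser than the acid, which makes buoyancy a serious possibility.

The informative control keeps the acid and alkali flowing and leaves out only the amine. Idris should hold depth and feed rate fixed, then ask two questions of each video. How fast and in what pattern does the surface circulate, averaged over about two minutes? Where do beads collect and separate? Swirls that persist do not need the amine, although a change in speed may reveal a contribution. Patches that disappear would support a role in collection alone.

Before naming buoyancy as the cause, he should bring the bath and both feeds to equal density with an additive that barely affects surface tension. A buoyant circulation should then fade.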